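Reading quickly, I'd have said that calcium shuts the human ion channel TRPM2 for good, since a calcium-free wash doesn't revive it. But that wash retains traces, which the inactive channel probably grips tightly enough to stay shut. A stronger calcium-binding agent allows partial recovery.

Likewise, brain tumour cells fed human platelet extract have their interferon defences switched on before anyone treats them. Some unknown ingredient does it, and probably makes test compounds look weaker. In both cases, the condition labelled "none" already delivers a dose.

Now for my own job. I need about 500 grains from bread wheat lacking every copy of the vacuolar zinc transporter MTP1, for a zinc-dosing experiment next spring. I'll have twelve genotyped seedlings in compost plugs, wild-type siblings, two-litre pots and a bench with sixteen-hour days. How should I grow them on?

My instinct is to add no zinc and call them unstressed, but that only describes what I pour in. Whatever surrounds a sensitive system can treat it for me. Compost is my wash or culture medium, and the knockout, whose stem nodes can't hold back surplus zinc, is my oversensitive channel. I would lose the harvest and might blame the mutation alone.

The analogy can't give the severity, but that is known. Ordinary compost, at about 40 mg/kg zinc, can poison both anthers and carpels, leaving no grain. Soil with half as much still gives no selfed seed.

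Unlike the channel's calcium, zinc has to stay in the recipe, because it is a nutrient. I'll wash every trace of compost from the seedling roots and transplant into equal volumes of sand and perlite, beside the siblings. Three times weekly until maturity, they'll get an otherwise complete feed with 0.005 µM zinc sulfate. Just before flowering, I'll check that iodine stains their pollen black.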